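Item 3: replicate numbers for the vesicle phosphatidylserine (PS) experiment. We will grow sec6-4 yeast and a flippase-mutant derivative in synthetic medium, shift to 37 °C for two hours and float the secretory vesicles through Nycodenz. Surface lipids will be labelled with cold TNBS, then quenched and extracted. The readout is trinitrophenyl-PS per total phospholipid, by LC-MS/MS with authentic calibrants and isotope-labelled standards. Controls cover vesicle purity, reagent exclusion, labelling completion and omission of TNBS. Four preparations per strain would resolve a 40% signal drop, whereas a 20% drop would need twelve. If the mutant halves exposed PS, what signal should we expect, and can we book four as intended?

Secretory vesicles keep their cytosolic leaflet facing outward when isolated, so TNBS meets the leaflet into which a flippase moves PS. A mutant that leaves more PS on the luminal side should therefore give less trinitrophenyl-PS. The replicate number depends on whether halving exposed PS halves the measured signal, or whether something common to both strains dilutes the difference. A fixed background would have to make up a fifth of the parental signal to shrink a 50% drop to 40%, and three fifths to shrink it to 20%.

The obvious candidate is phosphatidylethanolamine, which also reacts with TNBS and would contribute heavily to a bulk absorbance reading. Here, however, LC-MS/MS distinguishes the two products, while authentic calibrants and isotope-labelled standards account for response and ion suppression. Unreacted luminal PS does not enter the numerator either. Moving PS between leaflets leaves total phospholipid unchanged, so the denominator corrects for vesicle yield without cancelling the effect.

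Real trinitrophenyl-PS could still come from contaminating membranes or from reagent entering leaky vesicles, but the purity and exclusion controls address those sources directly. The completion control covers the possibility that the strains label to different extents, and omitting TNBS reveals any analytical background. PS might also cross the bilayer during labelling and become trapped at the surface, but spontaneous movement of a charged lipid is slow, and flippases should do very little in cold vesicles floated away from cytosolic ATP. Quenching before extraction keeps the luminal pool from reacting once the membranes dissolve. None of these offers a likely source for an unnoticed background as large as a fifth of the signal.

If the mutant halves exposed PS, expect about half the parental trinitrophenyl-PS per total phospholipid. That 50% drop exceeds the 40% that your estimate says four preparations can resolve, and twelve would serve a smaller biological effect than the one you propose to test. Book four preparations per strain as intended.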